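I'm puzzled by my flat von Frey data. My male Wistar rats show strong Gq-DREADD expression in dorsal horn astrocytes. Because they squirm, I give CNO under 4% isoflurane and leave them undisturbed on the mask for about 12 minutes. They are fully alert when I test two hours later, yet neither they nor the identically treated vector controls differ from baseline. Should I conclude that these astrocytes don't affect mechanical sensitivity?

Flat thresholds can arise when astrocytes are activated in a motionless, untouched rat. Early touch and movement appear to make nociceptive synapses strengthen; without them, the synapses weaken, and waking later doesn't restore the hypersensitivity. Matched controls cannot fix that.

Habituate your rats, inject CNO intraperitoneally while they are awake, and let them roam immediately, recording activity for at least 15 minutes. Evidence for this explanation is limited, so run your current procedure alongside, with both vectors in each condition. Compare control-subtracted changes from baseline before concluding anything.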